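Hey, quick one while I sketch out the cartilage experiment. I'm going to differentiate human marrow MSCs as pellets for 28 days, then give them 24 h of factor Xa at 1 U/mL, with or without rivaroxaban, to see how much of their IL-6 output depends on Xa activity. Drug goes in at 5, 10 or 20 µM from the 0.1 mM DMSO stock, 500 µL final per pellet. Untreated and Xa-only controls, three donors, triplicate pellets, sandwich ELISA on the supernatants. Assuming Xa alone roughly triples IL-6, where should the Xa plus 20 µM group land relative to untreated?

On the pharmacology alone, you'd expect it to land close to untreated. Rivaroxaban inhibits Xa at around nanomolar concentrations, and 20 µM is a large excess over the enzyme, so it should remove nearly all of the rise that depends on catalytic activity.

The trouble is your stock. Going from 0.1 mM to 20 µM is only a fivefold dilution, so you'd add 100 µL of stock in 500 µL, giving 20% DMSO. The 5 and 10 µM groups would get 5% and 10%. Cultures are normally kept at about 0.1–0.5%, and 24 hours in 20% will damage membranes and probably kill much of the pellet. The cartilage matrix won't protect it, because DMSO diffuses through readily.

IL-6 would most likely fall to or below untreated as the cells stop making it, with some scatter from leakage or stress responses, especially at the lower doses. That could look like convincing dose-dependent inhibition, and neither of your controls contains DMSO to expose it.

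Make a 10 mM stock instead and add 1 µL per 500 µL for 20 µM. Bring every group, including untreated and Xa-only, to the same 0.2% DMSO, and include a drug-only group. With that change, a return to near baseline is a reasonable expectation. As currently planned, the 20 µM group will probably land below untreated because of solvent toxicity, and it won't tell you about Xa dependence.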